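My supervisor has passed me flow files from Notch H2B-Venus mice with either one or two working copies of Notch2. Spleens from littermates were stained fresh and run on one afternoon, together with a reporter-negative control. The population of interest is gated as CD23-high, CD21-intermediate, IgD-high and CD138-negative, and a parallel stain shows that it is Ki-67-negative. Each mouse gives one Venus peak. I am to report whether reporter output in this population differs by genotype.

I need to decide whether median Venus is a fair summary. It can mislead when B cells are heading toward the plasma cell state, because cells with more CD138 are more often dim even after the same number of divisions. It can also mislead in the marginal zone subset, where about half the cells are dim despite high Hes1 and appear primed to differentiate.

My gate contains neither population. These are resting follicular cells, which retain the reporter, and there is no second peak for a median to hide. The standard analysis will do.

I will apply the same live, singlet and subset gates to every file, take the median Venus for each mouse, and subtract the median of the same population in the reporter-negative control. Then I will plot one point per mouse and estimate the genotype difference with a confidence interval, accounting for litter.

If mice with one copy are dimmer, I will report lower accumulated Notch reporter output in their follicular cells. I see no reason to request division tracking or extra sorts.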